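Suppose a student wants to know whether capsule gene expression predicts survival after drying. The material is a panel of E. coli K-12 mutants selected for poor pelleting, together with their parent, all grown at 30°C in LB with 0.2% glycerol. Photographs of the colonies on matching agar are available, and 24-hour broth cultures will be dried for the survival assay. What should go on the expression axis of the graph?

Most people would grade the photographs for sliminess. That misorders the axis and could reverse the apparent trend. In these K-12 mutants under these conditions, the slimiest strain has the lowest capsule gene expression in broth, while less slimy strains can run several times higher at 24 hours.

Measure transcripts by quantitative reverse-transcription PCR instead. Sample exponential and 24-hour cultures, since the order can change. Normalize the capsule gene wza to 16S rRNA, and divide by the same ratio in the parent.

Both assays depend on collecting the cells, which attached capsule keeps in suspension. Spin 1 ml at 3,300 × g for 10 minutes beside the parent, and compare mid-depth turbidity before and after. If the culture clears and pellets like the parent, harvest with at least that spin. Otherwise, save the liquid, try spinning harder and longer, and confirm recovery.

The resulting values describe expression, and large differences in them can accompany small differences in polymer. Label the axis "relative wza expression" and plot survival against the 24-hour values.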